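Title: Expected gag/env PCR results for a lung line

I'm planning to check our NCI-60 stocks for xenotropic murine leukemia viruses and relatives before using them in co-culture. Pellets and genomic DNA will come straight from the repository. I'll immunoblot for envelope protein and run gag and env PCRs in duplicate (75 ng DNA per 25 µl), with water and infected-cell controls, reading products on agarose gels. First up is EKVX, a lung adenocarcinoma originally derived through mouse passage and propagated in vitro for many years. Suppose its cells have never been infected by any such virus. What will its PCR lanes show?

An uninfected human line should give no gag or env product. The human genome does not carry murine leukemia proviruses, and its own endogenous retroviruses are too divergent to give the expected products with specific primers under suitable conditions.

The history of mouse passage does make me think about leftover mouse material. The mouse genome contains dozens of endogenous MLV-related sequences, so even a little mouse DNA can give convincing bands without any human cell being infected. Your 75 ng represents roughly 11,000 diploid cells' worth of DNA, and a single mouse genome among them could be detectable.

For that to happen here, though, mouse cells or their DNA would have to remain in today's stock. Fresh xenografts and early cultures do contain mouse stroma, but those cells are normally outgrown and lost during serial passage. Free DNA does not replicate, and just twenty splits at 1:4 would dilute it by roughly a trillionfold. EKVX has been through many years of culture. Persistence would require an immortalised mouse population growing alongside it, which would be exceptional in a long-established, characterised repository line, and nothing you describe suggests one. Getting the pellets and DNA directly from the repository also avoids mixing with mouse cultures in your own lab, while the water control checks for contaminated PCR reagents. What can readily survive years of culture after mouse passage is a virus integrated into the human cells, and your supposition excludes that.

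So the straightforward expectation holds. Both duplicate EKVX lanes should show no band at the expected size for either gag or env, with at most some faint primer-dimer near the bottom of the gel. The water lanes should also be blank, the infected-cell control should give both products, and the EKVX envelope immunoblot should be negative.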